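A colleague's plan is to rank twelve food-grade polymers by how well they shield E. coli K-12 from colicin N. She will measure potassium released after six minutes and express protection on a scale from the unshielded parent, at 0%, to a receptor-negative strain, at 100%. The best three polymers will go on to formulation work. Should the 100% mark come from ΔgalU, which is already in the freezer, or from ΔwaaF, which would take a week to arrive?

Wait for ΔwaaF, because every score depends on that reference. Your calculation is:

Protection = 100 × (P − S)/(P − N)

Here P, S and N are the colicin-induced releases from the parent, the polymer-treated sample and the negative control, each corrected with its own colicin-free blank.

Although ΔgalU lacks a UDP-glucose supply enzyme, its efflux is almost that of wild type. N would lie close to P, the denominator would approach zero, and noise could inflate the scores or even reverse their signs. A weak polymer could appear fully protective.

The heptose transferase mutant ΔwaaF gives no induced efflux at 100 molecules per cell over seven minutes at 37°C. The glucose transferase mutant ΔwaaG also stays flat there, but is partly sensitive by growth, whereas ΔwaaF is resistant.

Add one pilot with the parent and these mutants, with and without colicin, in your screening buffer at your own dose and six-minute endpoint. Start ranking polymers when the parent responds clearly and treated ΔwaaF is indistinguishable from its blank.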